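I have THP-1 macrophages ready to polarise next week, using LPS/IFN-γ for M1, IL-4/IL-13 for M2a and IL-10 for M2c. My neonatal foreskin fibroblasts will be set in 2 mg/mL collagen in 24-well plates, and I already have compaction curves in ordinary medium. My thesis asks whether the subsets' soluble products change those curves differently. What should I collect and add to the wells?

Most people would wash at 24 hours and use the next day's medium. Unfortunately, that throws away the initial M1 cytokine surge and can flatten the differences between your curves.

Save the 0–24 hour medium and quantify its secreted factors, including TNF-α, IL-1β and IL-18. Copy each subset's profile with recombinant proteins, minus your polarising reagents. Then spike those reagents into a portion, which should reproduce the saved medium's curve. When it does, compare the unspiked copies. Evidence on this timing is slim, so measure a post-wash sample as well.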